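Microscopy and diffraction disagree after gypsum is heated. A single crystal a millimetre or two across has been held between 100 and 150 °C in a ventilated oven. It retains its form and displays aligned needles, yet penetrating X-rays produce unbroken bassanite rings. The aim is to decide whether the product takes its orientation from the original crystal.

**Likely cause:** The instruments see different regions. Water leaves the surface, allowing oriented conversion in the solid state. Deeper down, it apparently collects and recrystallizes the material as randomly oriented bassanite. More ventilation will not remove this water. The images therefore exaggerate alignment, while the rings conceal it.

**Remedy:** Reduce the crystal size before dehydration.

1. Crush unheated gypsum to below 35 µm, then heat it openly for an hour at 130 °C.
2. Calculate the converted fraction as percentage mass loss divided by 15.7, and hold the powder under dry nitrogen.
3. Transfer it to carbon-coated grids using absolute ethanol.
4. Collect electron diffraction promptly from several grains, since prolonged exposure alters bassanite. Single-crystal spots from a porous grain that was once one crystal support inherited orientation. Each pattern samples only a few hundred nanometres, so check several positions.

**Confirmation:** The role of water is inferred. To check it, heat another large piece at 100 °C for 30 minutes and look in transmitted light for internal cavities and randomly directed fibres.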